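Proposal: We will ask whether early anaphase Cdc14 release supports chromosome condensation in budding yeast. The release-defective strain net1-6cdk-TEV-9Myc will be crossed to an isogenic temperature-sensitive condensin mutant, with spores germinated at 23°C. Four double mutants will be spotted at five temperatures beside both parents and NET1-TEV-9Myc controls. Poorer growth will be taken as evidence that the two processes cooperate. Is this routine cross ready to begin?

Review: Mixed backgrounds are the customary objection to such crosses, but these parents are isogenic. My concern is that a protein altered in two ways will be interpreted as though it were altered in one.

An appendage can block a protein's contacts or supply new ones, even when its abundance looks normal. In yeast screens for genes whose extra copies rescue a defect, a foreign tail can produce rescue that the normal protein cannot. A detection tag on that end can then falsely confirm the hit.

Here the tail is TEV-9Myc, and anything it does would be credited to lost phosphorylation. With condensin this is only a suspicion, but you could infer cooperation where there is none.

The precedent involves this very allele. Tagged, it reportedly worsens the mitotic exit mutants cdc15-2 and dbf2-2, whereas untagged it suppresses them. The evidence is limited and the mechanism unknown. Your tagged wild type cannot exclude an effect that needs both tag and substitutions.

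Please rebuild before crossing. Amplify the substituted region without the tag, and use it to replace a counterselectable cassette at native NET1. Sequence the whole gene, confirming all six sites and the native stop codon, and cross that strain to the condensin mutant.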